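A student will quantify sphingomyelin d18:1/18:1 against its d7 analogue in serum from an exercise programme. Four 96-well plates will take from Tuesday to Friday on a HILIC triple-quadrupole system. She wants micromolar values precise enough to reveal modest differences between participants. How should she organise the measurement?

**Most people would calibrate once, on Tuesday. Why might that fail?**
Slopes can drift despite the d7 standard. If the response ratio climbs 15%, Friday's samples read about 15% high.

**What should each plate contain?**
It needs at least one curve and six quality controls, evenly spaced through the run.

**Which curve should she use?**
Any one suffices if slopes and control ratios stay within replicate scatter. When they shift together, she should use the curve closest in injection order, which can cut the coefficient of variation by about half.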